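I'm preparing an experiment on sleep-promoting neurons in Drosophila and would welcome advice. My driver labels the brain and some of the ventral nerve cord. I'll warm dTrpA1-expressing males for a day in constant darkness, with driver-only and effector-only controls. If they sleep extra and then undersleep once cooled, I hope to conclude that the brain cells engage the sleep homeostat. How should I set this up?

Add a parallel group carrying tsh-Gal80 to suppress cord expression, and score the warm and recovery days separately. For one such driver, males in darkness then keep their extra sleep but stop undersleeping afterward. Your present controls would miss that dependence on other cells.

Give the new group its own parental controls, verify suppression with GFP, and compare baseline-corrected effects directly. Provided induction stays comparable, an unchanged drop leaves homeostasis possible. If the drop diminishes, report that Gal80-sensitive cells contribute and withhold your conclusion about the homeostat.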